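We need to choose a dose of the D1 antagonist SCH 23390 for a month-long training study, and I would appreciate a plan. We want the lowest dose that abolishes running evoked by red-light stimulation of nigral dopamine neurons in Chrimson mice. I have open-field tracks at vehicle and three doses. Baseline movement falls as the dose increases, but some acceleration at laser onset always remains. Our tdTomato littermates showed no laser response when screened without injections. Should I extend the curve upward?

Hold off on higher doses until you have tdTomato mice on the same curve. Your present curve combines the effect of Chrimson with any reaction to light delivery, and that reaction may change as the drug suppresses activity. Mice can detect bright red light. An uninjected screen cannot tell you how they respond to it when drugged, so you may already have reached a blocking dose.

1. Give both groups vehicle and every candidate dose, in counterbalanced order with washouts. Match their previous laser exposure, using a fresh cohort if necessary.
2. Decide beforehand how small a remaining effect counts as abolished. Use the variability in your tracks to size the groups for the group × dose × phase interaction.
3. Keep power, injection delay and off, on, off timing identical. Cover the fibre connections, although covering is no proven substitute for controls. Consider drugged sessions without the laser to detect drift.
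4. Score each session as Δ = light-on minus baseline distance per minute. Avoid percentage change, which grows as the baseline shrinks.
5. Plot the tdTomato Δ at each dose first. Pooling doses could bury a response confined to the higher ones.
6. Calculate S(dose) = mean Δ(Chrimson) − mean Δ(tdTomato), with confidence intervals. Test attenuation using S(dose) − S(vehicle), accounting for repeated sessions in each mouse.
7. Choose the lowest dose that reliably reduces S and puts its upper confidence limit below your threshold.

Escalating makes sense only if the Chrimson mice still clearly outgain equally dosed controls. If both groups accelerate and the interval is wide, you need more precision before choosing. Otherwise you risk a month of needless sedation to suppress movement that Chrimson never caused.

Support for this artefact comes from a different antagonist and light colour, at a single dose. Do not assume its size here, because step 5 will measure it.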